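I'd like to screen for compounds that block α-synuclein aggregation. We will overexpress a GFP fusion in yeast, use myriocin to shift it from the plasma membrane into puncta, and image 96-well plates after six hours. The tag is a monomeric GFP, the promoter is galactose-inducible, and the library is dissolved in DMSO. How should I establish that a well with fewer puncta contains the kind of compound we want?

Most people would first worry that the tag pairs up and creates clusters, but your monomeric variant addresses that. I am more concerned that your signal comes from putting a lot of protein in one location. Sheer occupancy can generate a readout, which is then mistaken for the particular activity under study.

Something comparable happens when an enzyme that removes degradation tags is tightly tethered to an unstable reporter. Even a dead enzyme stabilizes the reporter, possibly by shielding it, so good inhibitors appear to fail.

Your counterpart to the tether is membrane targeting, and the activity getting the credit is aggregation. A true aggregation blocker might leave the puncta intact, while a compound that restores membrane handling might top your list.

In yeast treated with sphingolipid inhibitors such as myriocin, harmless GFP with a plasma membrane anchor forms puncta nearly as readily as α-synuclein. Soluble GFP doesn't, so it would give you no warning. Before screening, attach the last nine residues of Ras2 or Ste18 to the very end of your GFP, ideally making both. Use your existing vector and promoter, and check for similar abundance, a fluorescent rim and normal growth without drug. Then see whether myriocin affects α-synuclein more than these controls. If it doesn't, puncta alone cannot report specific aggregation. If it does, screen on that margin, and retest every hit against anchored GFP.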